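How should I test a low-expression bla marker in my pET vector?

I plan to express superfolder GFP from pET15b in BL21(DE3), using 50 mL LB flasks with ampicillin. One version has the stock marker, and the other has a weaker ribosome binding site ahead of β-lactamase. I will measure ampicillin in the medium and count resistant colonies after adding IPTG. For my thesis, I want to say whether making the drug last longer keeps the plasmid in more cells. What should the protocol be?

Induce both plasmids in flasks without ampicillin as well as with it, and compare the improvement in each medium.

Your current plan will show longer-lasting drug and better retention, but it cannot tell you whether one causes the other. In your system, the improvement is essentially the same with no drug present. Six hours after induction, expect roughly half the cells to lack the stock plasmid and nearly all to carry the modified one, in either medium.

1. Find doses that kill the empty host while letting carriers plate fully. Use 100 µg/mL for the stock marker and 20 µg/mL for the weak one, in broth and agar, and confirm these with your constructs. Plates at 100 µg/mL kill weak-marker carriers.

2. Set up each plasmid with and without ampicillin, and give each of those four flasks an uninduced partner. Uninduced cells keep even the stock plasmid overnight without the drug.

3. Add IPTG at two hours. Sample six hours later and again the next morning. Most induced cells are plasmid-free by then, so the morning sample alone could hide the difference. If both strains are already overrun at the first sample, move it earlier.

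4. Plate every sample on selective and plain agar. Retention is the selective count divided by the plain count, corrected for dilution.

5. Subtract stock retention from modified retention, separately for each broth. Similar gains mean that selection in the flask is not responsible. A gain that shrinks or disappears without ampicillin would mean that selection contributes.

Nobody knows why the weak marker helps. Making less enzyme may ease the load on carriers, or better selection in the starter may leave fewer empty cells to take over. Present those only as possibilities. With matching gains, write that the marker delays loss independently of selection in the expression culture, and report ampicillin lifetime as a separate result.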